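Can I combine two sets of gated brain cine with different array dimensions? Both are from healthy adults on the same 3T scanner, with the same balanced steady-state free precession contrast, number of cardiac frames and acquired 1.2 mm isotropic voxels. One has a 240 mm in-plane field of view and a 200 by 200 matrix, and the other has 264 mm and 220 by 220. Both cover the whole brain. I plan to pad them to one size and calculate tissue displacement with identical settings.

Yes, pad them to a common matrix and use the same settings for both. Your plan suits these data.

There is a similar-looking case in which it would fall short. When matrices differ because one set has coarse voxels, the phase-based optical flow method 3D q-aMRI gives different answers. Human brain scans coarser than about 1.8 mm yield larger displacements than finer scans, and they still do after padding and smoothing over the same physical distance. Pooling such sets can make a protocol difference look like stronger pulsation.

Your numbers show that this does not apply. Voxel width is field of view divided by matrix size, and 240/200 and 264/220 both come to 1.2 mm. The larger array simply takes in more space around the head. A filter spanning a given number of voxels covers the same distance in either set, so there is no resolution difference to correct.

Here is how to proceed:

1. Choose a target matrix at least as large as the bigger dataset along each axis, including the slice direction.

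2. Pad every cardiac frame to that size by adding voxels around the outside of the image. Do not stretch the smaller image to fill the array, since that would change its voxel spacing.

3. Confirm that the headers still give 1.2 mm in all three directions, and pad any region masks in the same way so that they stay aligned.

4. Run the motion estimation with the same filters, smoothing and other settings throughout.

5. Extract values in millimetres from corresponding anatomical regions. Report them as apparent displacement, because matching the protocols makes the estimates consistent without proving them accurate.

In your methods, give both fields of view, the shared voxel size and the padded matrix. Then go ahead and analyse the two sets together.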